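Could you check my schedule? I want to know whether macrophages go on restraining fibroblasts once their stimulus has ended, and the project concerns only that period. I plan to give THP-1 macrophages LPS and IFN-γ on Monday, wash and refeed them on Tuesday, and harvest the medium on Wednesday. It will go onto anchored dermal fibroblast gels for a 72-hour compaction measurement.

Washing before collection is standard, and its weakness is that it discards early secretions, which can make subsets look alike in compaction assays. That would call for both collections and agents-only controls if you were asking about secretion during polarisation. Your question begins after the stimulus ends, however, so Wednesday's medium is exactly the material you need. Wash thoroughly on Tuesday, collect 24 hours later, and compare the gels with others given plain medium at the same serum concentration. Go ahead with your schedule.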